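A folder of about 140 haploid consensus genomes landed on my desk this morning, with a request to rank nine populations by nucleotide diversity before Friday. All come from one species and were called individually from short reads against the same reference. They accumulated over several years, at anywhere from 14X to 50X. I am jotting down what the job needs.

A rushed ranking would put lightly sequenced populations too low, since shallow calls lean toward the reference. Keeping only universally called sites would disguise that, sacrificing much of the variation and leaving reference-like sequence. I'll filter genomes instead. First I'll find the depth at which distance stops climbing, measured to both the reference and a panel equally related to all nine populations. For genomes past that depth, I'll average each pair's differences per site called in both, accepting gaps. The rest get compared only with depth-matched genomes from one well-sampled population.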